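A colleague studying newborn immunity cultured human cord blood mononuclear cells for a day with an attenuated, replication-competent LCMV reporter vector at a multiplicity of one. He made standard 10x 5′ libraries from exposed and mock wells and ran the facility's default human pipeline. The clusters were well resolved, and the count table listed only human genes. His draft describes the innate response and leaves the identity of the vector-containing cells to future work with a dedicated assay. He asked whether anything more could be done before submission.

Realign the reads you already have to a reference that includes the vector. Append its NP, GP, L, Z and reporter coding sequences to the human FASTA, give each a gene annotation, rebuild the index and process all samples, including mocks. The default pipeline could not report genes it had never been given.

A dedicated assay sounds necessary because LCMV RNAs are not polyadenylated. In practice, the unmodified oligo-dT primer in the 5′ kit recovers them readily. Internal priming may explain this, although that has not been established.

Check your depth against a target of at least 30,000 reads per cell, then call a cell positive whenever any vector gene is detected. For each donor and cell type, divide the positive count by the total count. Give depth-normalized NP expression among positive cells as a separate result, because the most frequently positive population need not carry the most RNA per cell.

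Next, test those calls. Mocks should have no positives, and signal should concentrate in monocytes and dendritic cells. Since mocks contain no viral RNA to leak, also examine empty droplets and lymphocytes from exposed wells, and increase the cutoff if their background is appreciable.

For peripheral blood under these conditions, a reasonable expectation is about a third of monocytes and hardly any T or NK cells. Your overall fraction will probably be much lower than the monocyte figure, as lymphocytes dominate unenriched samples. If rare dendritic subsets matter, enrich HLA-DR-positive cells in a later run.

Finally, compare host expression among positive, exposed negative and mock cells of each type. State that negatives may include missed infections and that positives need not be productively infected. The supporting evidence is narrow and cord blood may differ, so reporter flow cytometry is a useful cross-check. Turn to custom primers only if it shows infection while sequencing signal remains poor.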